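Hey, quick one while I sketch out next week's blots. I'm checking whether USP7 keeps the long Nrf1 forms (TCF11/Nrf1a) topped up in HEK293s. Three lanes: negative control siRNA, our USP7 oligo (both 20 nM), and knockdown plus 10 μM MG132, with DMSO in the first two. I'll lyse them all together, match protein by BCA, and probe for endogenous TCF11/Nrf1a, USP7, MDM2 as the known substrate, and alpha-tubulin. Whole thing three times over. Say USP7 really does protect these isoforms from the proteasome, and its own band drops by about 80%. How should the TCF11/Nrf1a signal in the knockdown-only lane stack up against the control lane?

Let's start with what the band measures: antibody binding to the pool left by synthesis and degradation. If USP7 protects TCF11/Nrf1a, removing most of it speeds degradation and shrinks that pool. If degradation doubled with synthesis unchanged, we'd get half the signal. These proteins turn over quickly, so they should follow USP7 down within a usual two- to three-day knockdown.

Could we be too near the detection floor to see that? Basal Nrf1 is scarce, and a cross-reacting band could sit unchanged on top of a real decline. To hide a twofold drop, though, background would have to supply most of the control signal. A good antibody should detect the endogenous long forms, and our MG132 lane helps identify them, since real Nrf1 species accumulate while unrelated bands generally don't. That lane may be very bright, so we should choose a separate exposure for comparing the first two.

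Could the remaining 20% of USP7 be enough? It may soften the effect, but erasing it would require considerable spare capacity. A fall in MDM2 would support functional depletion, although p53 feedback can blunt that fall.

Now suppose USP7 did nothing for Nrf1. We'd see matching control and knockdown lanes, yet MG132 would still boost the signal, because Nrf1 is constantly degraded by the proteasome anyway. Our evidence for protection therefore comes mainly from the first two lanes.

With your premise, we expect the TCF11/Nrf1a bands to be clearly weaker in the knockdown-only lane than in the control, with tubulin unchanged. The drop will probably be partial and needn't match USP7's 80%. MG132 should bring the signal back, quite possibly well above control and with more of the faster-running processed forms.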